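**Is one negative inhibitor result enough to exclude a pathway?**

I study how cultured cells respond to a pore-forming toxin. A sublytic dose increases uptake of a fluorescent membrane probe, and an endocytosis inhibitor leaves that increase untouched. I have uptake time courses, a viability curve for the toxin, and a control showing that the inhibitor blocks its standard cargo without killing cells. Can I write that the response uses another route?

**Best answer:** Measure membrane damage with toxin and inhibitor present together, and repeat at lower toxin doses, before you write that. Your dose is only known to be sublytic without the drug. Chlorpromazine, for instance, can make pneumolysin more cytotoxic, and its block of uptake can vanish as the toxin dose rises. Probe leakage or repair-associated uptake might be responsible. The mechanism is unproven and the evidence is confined to glia, so treat this as something to test.

At each dose, run vehicle, inhibitor, toxin and the pair side by side, scoring the fraction of propidium iodide-positive cells while uptake is happening. Keep doses with clear stimulation, under roughly 5% positive cells, and no extra damage from the inhibitor. Try another inhibitor if none remain.

Divide each trace by its starting value, then divide toxin by vehicle and the pair by inhibitor alone. Compare areas under the curves within each experiment. Independence is believable once several validated perturbations fail across doses in intact cells. For now, write only that the drug did not reduce uptake at the tested dose.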